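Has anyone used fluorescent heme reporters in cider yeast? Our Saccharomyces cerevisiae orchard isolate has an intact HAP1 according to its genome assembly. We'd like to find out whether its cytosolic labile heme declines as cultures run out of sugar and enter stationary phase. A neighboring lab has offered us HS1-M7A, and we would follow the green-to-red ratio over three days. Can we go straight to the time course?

Calibrate first, and borrow HS1 as well. The 20-60% occupancy that makes M7A popular belongs to HAP1-defective S288C strains. With functional Hap1 it is often under 10%, though sometimes 40%, so a real decline could give you a flat line. That pattern is known from laboratory strains growing exponentially on synthetic glucose. It isn't established for orchard isolates or stationary phase, so check both sensors in your medium, early and late, and repeat on another day.

Growth in 500 μM succinylacetone for 14-16 hours gives the empty reference. For the full one, incubate for 30 minutes at 30 °C in 100 μg/ml digitonin, 1 mM ascorbate and 50 μM hemin, then wash. Convert each eGFP/mKATE2 ratio R to (R − R_empty)/(R_full − R_empty).

If both look empty, check your references and total heme. If M7A starts clear of both limits by more than replicate noise, use it. If it starts at the bottom and HS1 is well loaded, HS1 may do better. Run the time course with HS1 once you've seen it respond to partial depletion at lower succinylacetone doses.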